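Seeing labelled cells beside a blood vessel, a hurried user of GFAP-CreER mice might call them glia, the neural support cells that this gene-deleting line targets. In skin, some actually line the vessel, and deleting certain genes there causes vascular cancers.

A microscopist can be similarly misled by QUMA-1. This dye reports four-stranded RNA in human cells, but in malaria parasites it draws much of its brightness from DNA. Both tools reach further than their early testing suggested.

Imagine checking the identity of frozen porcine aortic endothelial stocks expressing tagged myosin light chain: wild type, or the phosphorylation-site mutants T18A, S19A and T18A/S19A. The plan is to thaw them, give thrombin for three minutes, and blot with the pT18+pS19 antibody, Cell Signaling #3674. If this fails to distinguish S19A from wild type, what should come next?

Discarding the stock as mixed up would again trust a tool beyond its tested range. The overlooked target, like the vessel cells and parasite DNA, is real: on blots, this antibody binds S19A phosphorylated at T18 alone, although it seems to require both phosphates in native lysates and stained cells. Correct stocks give bands for wild type and S19A only.

Next, probe the same lysates with a pS19 antibody, and confirm expression with one against total light chain. Wild type should react with both phospho-antibodies, T18A only with pS19, S19A only with #3674, and the double mutant with neither. Judge each stock's tagged band against that paired pattern.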